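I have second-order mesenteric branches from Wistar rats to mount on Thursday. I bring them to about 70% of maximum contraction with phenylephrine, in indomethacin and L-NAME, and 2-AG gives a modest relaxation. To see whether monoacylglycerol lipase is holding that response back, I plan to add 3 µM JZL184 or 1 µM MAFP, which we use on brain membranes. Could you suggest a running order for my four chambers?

Cut the concentrations to 300 nM JZL184 and 30 nM MAFP, and allow 40 minutes before adding 2-AG. Above those levels, both reportedly relax this preparation unaided, which could fake potentiation or leave you little contraction to work with. Topping up phenylephrine would not remove that confound. Because they bind covalently, the lower amounts are enough given time.

Use your first run to watch contracted segments with each inhibitor or vehicle alone for the length of a curve. The thresholds are poorly documented, so go lower if either drug costs you tone.

Next, assign fresh segments to vehicle, JZL184, MAFP and a time control. Give the first three cumulative 2-AG from 1 nM to 10 µM, expressing relaxation as a percentage of the contraction above baseline. Compare pEC50 values if responses plateau, and areas under the curves otherwise.

Look for enhancement with both drugs, since MAFP also blocks other hydrolases. In later runs, anandamide responses should be unenhanced. If 2-AG shows no shift, incubate longer or verify enzyme inhibition before adding more drug.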